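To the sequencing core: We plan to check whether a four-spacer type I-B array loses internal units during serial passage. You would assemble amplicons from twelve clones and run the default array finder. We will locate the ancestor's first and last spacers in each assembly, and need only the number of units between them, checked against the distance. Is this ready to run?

Reply: You are letting software divide a sequence using very few repeat copies. In that setting it can call the repeat too short, probably because the outer copies are degenerate, and hand the remainder to every spacer. That does harm when spacers are matched to targets, since the extra bases add mismatches and displace the flanks used to find a PAM.

It could well happen in your array, but your answer is a count. Moving a boundary lengthens the spacer by exactly what it takes from the repeat, leaving both the number of units and their spacing unchanged. A lost unit will show either way. Please send the twelve amplicons and the ancestral sequence, and we will use the default settings.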